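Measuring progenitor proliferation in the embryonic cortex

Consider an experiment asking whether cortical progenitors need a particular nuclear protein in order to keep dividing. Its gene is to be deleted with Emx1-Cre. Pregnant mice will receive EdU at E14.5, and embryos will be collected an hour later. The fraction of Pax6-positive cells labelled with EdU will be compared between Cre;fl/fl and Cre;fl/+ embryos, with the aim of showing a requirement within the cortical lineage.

This design assumes that a floxed gene works normally until Cre removes it. Placing the loxP sites in introns and excising the selection cassette does not guarantee that. At least one mouse allele built this way, in Lhx5, behaves much like a null with no Cre present. Heterozygous controls hide such a failure because their wild-type copy supplies the protein. Since the frequency of the problem has not been established, Cre-negative homozygotes belong in the design as a matter of routine.

Begin with a cross that yields all the necessary littermates. Provided that the loci are unlinked and homozygotes breed, Cre;fl/+ crossed with fl/fl gives equal expected numbers of fl/+, fl/fl, Cre;fl/+ and Cre;fl/fl embryos. Match them by developmental stage, process them together, and count the EdU fraction at the same cortical level in each.

Next, stain adjacent sections for the targeted protein. If the progenitor layer is already depleted at E14.5, use younger embryos. The informative comparison is between Cre-negative fl/fl and fl/+ cortex. Transcript measurements are an unsafe shortcut, as the Lhx5 allele retains an in situ signal in tissue where antibody staining has vanished. The stain must also be read in the cortex, because an impaired allele can spare one region and damage another.

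Should the Cre-negative homozygotes show reduced protein or altered proliferation, genotype them with primers that detect the deleted allele. A Cre-bearing parent can transmit it, and routine genotyping may miss it. Its absence means that the floxed allele should be reported as defective before recombination, with Cre held responsible only for any further change.

The Cre-negative homozygotes thus decide the interpretation. When they resemble the conditional mutants, withdraw the cortical claim and try another allele or a cortex-specific rescue. When their protein and EdU fraction are normal, attribute a decline confined to Cre;fl/fl embryos to deletion in the Emx1 lineage.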